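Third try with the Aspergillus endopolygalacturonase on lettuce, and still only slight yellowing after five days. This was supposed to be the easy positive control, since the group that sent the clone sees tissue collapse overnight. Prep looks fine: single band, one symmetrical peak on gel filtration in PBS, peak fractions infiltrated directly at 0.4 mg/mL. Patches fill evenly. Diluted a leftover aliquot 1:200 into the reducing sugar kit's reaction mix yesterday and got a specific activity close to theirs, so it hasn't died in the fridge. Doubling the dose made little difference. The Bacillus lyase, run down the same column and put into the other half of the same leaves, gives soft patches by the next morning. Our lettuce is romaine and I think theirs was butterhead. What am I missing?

The PBS is the likeliest culprit. Aspergillus endopolygalacturonases generally work best around pH 4 to 5 and do very little at 7.4. Diluting 1:200 into the kit's buffer hides that, whereas the leaf gets undiluted PBS, which suits your alkaline-loving lyase much better.

1. Desalt into 10 mM sodium acetate at pH 5, or 20 mM MES at pH 5.5, and infiltrate at 0.4 and 0.1 mg/mL. Put the PBS prep on the opposite half and keep the leaves humid. Include each buffer alone, since acidic buffer can itself injure leaves, and weaken it if it does. For a same-day check, assay the enzyme on polygalacturonate in PBS and at pH 4, 5 and 5.5, and let that guide your choice of buffer.

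2. If the leaves still resist, run butterhead beside romaine and ask the senders for their buffer, leaf age and temperature. Cultivars can differ in inhibitor proteins and pectin methylation.

3. If only butterhead collapses, use that as your control, or try adding fungal pectin methylesterase on romaine, since this enzyme prefers demethylated pectin.

Should both fail, soak cucumber or potato slices in the pH 5 prep to confirm that it can macerate tissue at all.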